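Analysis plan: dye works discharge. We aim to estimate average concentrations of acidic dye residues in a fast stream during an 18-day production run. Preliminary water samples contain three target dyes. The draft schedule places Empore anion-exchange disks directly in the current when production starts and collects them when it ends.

We will revise the schedule because uncovered disks can begin deteriorating after about a week in fast water, making them hard to process at all. They will serve only for detection over one to four days.

For averages, we will fit 0.2 µm polyethersulfone membranes and calibrate the complete assembly. Even covered disks can reach halfway to equilibrium in six days, so we will fit M(t) = M∞(1 − exp(−kt)) for each dye and replace samplers within the shortest ln(2)/k.

Because these timings come from limited herbicide work, we will first check dye recovery and expose spare disks onsite.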